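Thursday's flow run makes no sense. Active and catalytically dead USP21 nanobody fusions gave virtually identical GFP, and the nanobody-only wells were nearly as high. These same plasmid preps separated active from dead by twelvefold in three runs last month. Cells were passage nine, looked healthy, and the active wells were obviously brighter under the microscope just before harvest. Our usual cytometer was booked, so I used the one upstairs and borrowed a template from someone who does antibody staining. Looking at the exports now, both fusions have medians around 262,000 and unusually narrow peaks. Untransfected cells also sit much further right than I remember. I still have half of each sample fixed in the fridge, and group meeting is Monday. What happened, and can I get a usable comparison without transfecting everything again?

You almost certainly saturated the GFP detector. Many cytometers top out at 262,143, and the antibody template's voltage was too high, piling bright cells at the limit and shifting untransfected cells right. Those files can't be rescued, but your fixed samples should work.

1. Keep them cold and dark, in PBS if they're still in fixative, and rerun before Monday, ideally on your usual cytometer.
2. Use a little of the active sample to lower the GFP voltage until its bright tail sits below about 100,000. Check any transfection marker channel too.
3. Record everything at those settings, including fixed untransfected cells, and compare background-subtracted medians.

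Fixation can dim GFP, so compare within this run without expecting exactly twelvefold. Save the settings as your own template.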